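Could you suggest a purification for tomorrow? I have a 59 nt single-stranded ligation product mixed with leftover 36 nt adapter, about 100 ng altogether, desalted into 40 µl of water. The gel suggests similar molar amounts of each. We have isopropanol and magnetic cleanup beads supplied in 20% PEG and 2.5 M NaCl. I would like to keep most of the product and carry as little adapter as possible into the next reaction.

Add 70 µl of beads and 76 µl of pure isopropanol, giving 7.5% PEG and 41% isopropanol, and keep what binds. That may sound like enough alcohol to capture both strands, but binding falls steeply with length. Your product needs roughly 39% for half recovery, whereas your adapter needs nearly 50%. Expect to retain about four-fifths of the product and a tenth of the adapter. Pipette carefully, because three extra percentage points can roughly double adapter carryover. Confirm first with each strand alone at 38%, 41% and 44%.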